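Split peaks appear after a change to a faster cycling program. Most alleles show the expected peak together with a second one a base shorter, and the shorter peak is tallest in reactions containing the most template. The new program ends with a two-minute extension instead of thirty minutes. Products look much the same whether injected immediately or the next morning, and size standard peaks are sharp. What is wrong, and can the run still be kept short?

Two minutes is too short for Taq to finish adding its nontemplated A. The shorter peak lacks that base, and high-template reactions suffer most because they have more product to finish. You can probably keep the fast cycles.

- Restore the thirty-minute final extension at the kit's temperature, usually 60°C, then compare 10, 15 and 20 minutes using your strongest sample. Choose the shortest clean result and add a small margin. In some assays, excess extension adds a second base, so cut back if a peak appears one base above the allele.
- Normalize template to the recommended input, typically 0.5 to 1 ng for human STR kits.
- Rescue existing unpurified products with thirty minutes at 60°C, then prepare them again. Loss of the shorter peak confirms the cause.

If cycler time is the constraint, finish in another block with a heated lid. If total time matters, use a kit formulated for fast cycling.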